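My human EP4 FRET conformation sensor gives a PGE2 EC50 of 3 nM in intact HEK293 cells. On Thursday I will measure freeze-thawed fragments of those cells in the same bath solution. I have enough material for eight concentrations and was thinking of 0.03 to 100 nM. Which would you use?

Use 1, 3, 10, 30, 100, 300, 1,000 and 3,000 nM, planning for an EC50 around 30 to 90 nM. Prostanoid receptors often lose affinity when cells are broken, so allow a 10- to 30-fold shift. Neither matched buffer nor an unamplified sensor prevents this, and 100 nM might give only half to three quarters of the maximum. The wider-reaching doses still leave 3 nM bracketed. Because results across laboratories are mixed, check the shift with intact cells alongside, confirming both plateaus before you normalize.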